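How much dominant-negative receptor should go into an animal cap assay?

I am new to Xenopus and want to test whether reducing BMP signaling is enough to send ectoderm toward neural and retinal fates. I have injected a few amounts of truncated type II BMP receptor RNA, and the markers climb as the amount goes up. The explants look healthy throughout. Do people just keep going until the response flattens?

Let phospho-Smad2 set your ceiling. The truncated receptor can shut down most Activin/Nodal signaling while a good deal of BMP activity remains, probably because the pathways share ligands and receptor partners. Blocking both promotes retina, so chasing a plateau can exaggerate what BMP inhibition does alone. Noggin can also affect both.

1. Inject 0, 30, 60, 125, 250 and 500 pg per cell at the two-cell stage, ideally in three clutches.
2. Include 100 µM SB431542 as a positive control for Smad2 inhibition. Avoid 200 µM, which also lowers BMP signaling.
3. Lyse at stage 15 with phosphatase inhibitors and load 20–75 µg of protein. If phospho-Smad2 is too faint, run a parallel series with about 50 pg of Smad2 RNA per cell in every group. Confirm that this alone causes neither elongation nor eye-field expression.
4. Probe phospho-Smad1/5/8, phospho-Smad2, both total Smads and a loading control. Remaining activity equals the treated phospho/loading ratio divided by the matched control ratio. Totals should stay constant.
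5. Check that epidermal keratin falls. If controls express brachyury, a drop suggests Smad2 inhibition, so a lack of mesoderm does not prove specificity.
6. **Choose the strongest BMP inhibition that keeps phospho-Smad2 within control variation, even if it is partial.** No selective dose has been established for this receptor. If you find none, switch reagents or report dual inhibition.
7. Cross-check both pathways with 10–20 µM dorsomorphin. It can reduce Smad2 activity at 30 µM and kills cells at 40 µM.
8. Compare control, BMP inhibitor, SB431542 and the combination. If SB431542 adds nothing, see whether Smad2 was already suppressed.

The evidence is limited and labs disagree, so verify these doses in your embryos. The fate effect rests mainly on grafts, and transcripts may behave differently. In adherent human embryonic stem cells, continuous dual blockade can actually repress eye-field genes. In any other system, compare retina formation with and without Activin/Nodal inhibition before adopting it.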